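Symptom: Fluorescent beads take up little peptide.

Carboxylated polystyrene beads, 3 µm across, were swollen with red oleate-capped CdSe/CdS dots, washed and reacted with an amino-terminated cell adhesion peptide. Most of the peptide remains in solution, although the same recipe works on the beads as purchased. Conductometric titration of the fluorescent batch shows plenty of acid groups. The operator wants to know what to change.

The usual response is to trust the titration and replace the EDC, but titration counts sites that a peptide cannot use. The dots settle at the surface, where they seem to occupy carboxyls and contribute titratable oleate. Roughly two-thirds of the capacity can disappear while the acid count climbs.

Diagnosis: Assay replicate 5 mg portions of fluorescent and purchased beads. Give them one hour in excess EDC/sulfo-NHS (MES, pH 5), then a night with N-APPA (phosphate, pH 8), raising this reporter's dose until binding levels off. Wash thoroughly and cleave for 45 minutes in 4 mM TCEP. Spin, combine the supernatant with two washes, and measure its blank-corrected absorbance A at 343 nm. Calculate nmol/mg as 10⁶AV/(8,000lm), where V is the pooled volume in mL, l the path in cm and m the bead mass in mg. Omit EDC in one control to reveal adsorption, and swell another without dots to reveal solvent effects.

Remedy: Optimize peptide input afresh, expecting attachment no higher than the value measured on the fluorescent batch.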